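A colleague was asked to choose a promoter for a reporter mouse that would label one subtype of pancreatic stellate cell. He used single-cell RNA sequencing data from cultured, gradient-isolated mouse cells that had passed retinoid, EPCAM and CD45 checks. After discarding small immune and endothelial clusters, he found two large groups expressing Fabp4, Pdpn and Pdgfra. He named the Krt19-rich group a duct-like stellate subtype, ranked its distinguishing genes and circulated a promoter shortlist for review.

The shortlist should wait until the Krt19-rich group has been identified, because this reporter might label the mesothelial covering of the pancreas. Mesothelium can co-purify with stellate cells and supply roughly a third of an apparently clean preparation. It expresses Fabp4, Pdpn, Pdgfra and Krt19, and many of its cells appear to pass retinoid gating.

The first two steps matter most and need no new samples.

1. Plot Msln, Upk1b, Dpt and Ly6a across the clusters. Label any that express Msln and Upk1b but lack Dpt as mesothelial.
2. Remove those clusters, select variable genes again and recluster the fibroblasts. Only then define subtypes and rank promoters. Check that the new candidates are silent in the removed cells too.
3. Prepare cells at the culture age used for sequencing, since proportions can drift. Co-stain for SCA1 and GPM6A, counting fibroblasts and mesothelium, respectively, among all nucleated cells. Run qPCR for the four genes above.
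4. If mesothelium is appreciable, validate candidates in sorted retinoid-positive, F4/80-negative, SCA1-positive cells. Exclude CD31 and CD45 as well, because endothelium and some leukocytes carry SCA1. Do not select on LY6C or DPP4, which would retain only some fibroblast subsets.
5. Repeat the stain and qPCR. Look for a steep loss of Msln and Upk1b while Dpt persists. There is no validated threshold, but at least 90% SCA1-positive cells with fewer than 5% GPM6A-positive cells is a sensible initial target.
6. Compare Acta2 between sorted and unsorted cultures, so that activation from handling is not mistaken for a subtype feature.

The one-third estimate has a narrow evidential basis, and staining may give a lower fraction than sequencing. His own marker plots and counts should decide whether the proposed subtype survives.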